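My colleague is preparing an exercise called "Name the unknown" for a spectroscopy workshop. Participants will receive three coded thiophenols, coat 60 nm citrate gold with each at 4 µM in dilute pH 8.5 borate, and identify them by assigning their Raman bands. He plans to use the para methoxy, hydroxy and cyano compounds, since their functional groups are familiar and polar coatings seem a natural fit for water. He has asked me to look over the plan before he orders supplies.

Two of the three unknowns carry electron-donating para groups, and both aggregate this colloid. The hydroxy tube will precipitate rapidly and entirely, and the methoxy tube will keep only about a fifth of its plasmon absorbance after the spin. Only cyano will give participants an intact suspension.

Polarity is the wrong guide here. He should look up each group's Hammett constant, σp, which measures electron donation or withdrawal from the para position. Freshly coated particles remain dispersed above about −0.2, and methoxy (−0.27) and hydroxy (−0.37) both miss that mark. So does amino (−0.66), the other familiar group he might reach for. The default choices are nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), although chloro and phenyl are also fine.

Within that set, he can choose for teaching value. Cyano announces itself at 2225 cm⁻¹ and nitro at 1336 cm⁻¹. Chloro would make a harder third unknown that sends participants to the ring bands.

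The handout should specify 1 mL of colloid at 2.6 × 10¹⁰ particles/mL in 2 mM borate, pH 8.5, plus 2 µL of the unknown at 2 mM in acetonitrile. Vortexing is followed by 5 min of rotation and a 10 min spin at 5,500 rpm, corrected for the workshop's rotor. The pellet goes back into 1 mL of 2 mM borate and straight to the spectrometer.

Should he later add a meta isomer as a challenge, he will need to try it beforehand, because the para pattern may not transfer. He would process it identically beside 4-nitrobenzenethiol and plain acetonitrile, under conditions adjusted to keep both of those dispersed. A red sample with matching absorbance at 539 nm passes. A failure calls for a more electron-withdrawing group, or for testing substitutes in turn if the group was already strongly withdrawing.

I recommend that he keep cyano and order nitro and chloro as the other two unknowns.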